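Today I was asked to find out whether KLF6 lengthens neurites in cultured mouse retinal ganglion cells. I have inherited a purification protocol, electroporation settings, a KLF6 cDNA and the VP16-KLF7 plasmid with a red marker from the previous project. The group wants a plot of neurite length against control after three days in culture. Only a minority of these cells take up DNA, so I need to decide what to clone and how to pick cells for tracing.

Each length in my plot will come from a cell chosen because it glows, and that glow says little about how well KLF6 is working. Copying the old design would give me KLF6-2A-mCherry. That layout suits VP16-KLF7, yet it can strip away most of KLF6's effect on outgrowth. If I saw no change, I could wrongly blame the retinal cells.

So I will keep the stop codon and express plain wildtype KLF6 from CMV. For every 4 µg of it, I will add 1 µg of a separate EGFP plasmid. Controls will get the same amounts, with EBFP replacing KLF6. A few green cells will lack the test plasmid, but that should cost only about a tenth of the effect or less. I will check the overlap by KLF6 staining.

I then need βIII-tubulin traces from at least 200 green neurons per condition, with culture means compared over at least three litters.

The warning rests on limited evidence from rat cortex. To learn whether it holds in retina, I would have to run linked and untagged versions together.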